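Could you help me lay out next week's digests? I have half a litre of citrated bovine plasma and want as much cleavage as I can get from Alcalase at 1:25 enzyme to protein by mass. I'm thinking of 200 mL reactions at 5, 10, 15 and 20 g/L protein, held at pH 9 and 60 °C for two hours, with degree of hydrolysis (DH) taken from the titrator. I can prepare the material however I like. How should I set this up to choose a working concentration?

Dialyse the plasma before you make any of those dilutions. It matters more to your final DH than the concentration you pick.

Untreated plasma gives about a third less measured DH than dialysed plasma at 5 g/L, and about half as much at 20 g/L. With dilution alone, your 5 and 10 g/L runs would look alike, and you would think you had reached the limit. The decline above them would resemble substrate inhibition. After dialysis that decline is gone, and the whole range reaches nearly 20%.

1. Load the plasma into cellulose tubing with a 14 kDa cutoff and dialyse it cold against distilled water.
2. Keep replacing the water until its conductivity, after time in contact with the bag, is below 1 µS/cm. Don't swap in a quick desalting column on the assumption that it is equivalent. Salts may be what holds the digestion back, but dialysis might instead precipitate or inactivate the plasma's own protease inhibitors.
3. Measure protein in the recovered material. The concentration can change in the bag, so the old value will not do.
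4. Calculate each stock volume as 200 mL multiplied by the target concentration and divided by the new stock concentration. Make up to volume with water.
5. Your four vessels will contain 1, 2, 3 and 4 g of protein, so weigh out 40, 80, 120 and 160 mg of enzyme.
6. Bring each vessel to 60 °C and pH 9, add the enzyme, and record the base needed to hold that pH for two hours. Convert it to DH using that vessel's protein mass.

Expect similar final DH values but different peptide sizes, because lower loadings still give a larger share of small peptides. Use dialysed plasma at 5 g/L if small peptides are your priority, and at 20 g/L if you want the most hydrolysate per run.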